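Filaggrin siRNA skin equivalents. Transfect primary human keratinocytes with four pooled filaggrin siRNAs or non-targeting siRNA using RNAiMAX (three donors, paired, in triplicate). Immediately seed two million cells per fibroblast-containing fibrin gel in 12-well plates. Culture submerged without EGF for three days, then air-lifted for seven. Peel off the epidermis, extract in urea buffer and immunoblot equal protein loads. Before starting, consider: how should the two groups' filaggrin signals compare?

The main question is whether one transfection will last long enough, since filaggrin appears late, as the granular layer forms, and you harvest on day ten. In rapidly dividing monolayers, silencing often fades within a week, largely through dilution. Your cells have little room to expand, though. Two million on at most about 4 cm² is roughly 500,000 per cm², already enough for confluence, and omitting EGF further limits proliferation. Basal cells will divide somewhat, but those making filaggrin have left the cell cycle, and loaded silencing complexes can stay active in nondividing cells for weeks. Erasing the difference would require most of them to lose silencing several days before harvest, which is unlikely. You also transfect before much profilaggrin has accumulated, so there is little existing protein to outlast the knockdown.

I also considered whether extraction or loading could distort the comparison. Profilaggrin sits in poorly soluble keratohyalin granules, which a mild lysis buffer could miss, but urea is well suited to recovering it and its processed products. Peeling the epidermis removes most of the fibrin and fibroblast protein that might dilute your loads. Keratins should dominate both extracts, so modest differences in thickness or maturation should not conceal a severalfold fall in filaggrin.

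You should see a much weaker filaggrin signal in the targeted equivalents than in each donor's non-targeting control. Controls should show high-molecular-weight profilaggrin, processing intermediates and, with cornification, the monomer near 37 kDa, and all of these should fall together. My rough expectation is a reduction of 70% or more, with some residual signal and variation between donors. You can run the plan as written without a second siRNA dose.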